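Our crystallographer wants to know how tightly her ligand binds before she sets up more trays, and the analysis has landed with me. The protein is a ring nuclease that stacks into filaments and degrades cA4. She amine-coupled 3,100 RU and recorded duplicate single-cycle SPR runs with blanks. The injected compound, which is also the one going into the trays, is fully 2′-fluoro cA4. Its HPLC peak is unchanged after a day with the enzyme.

A stacking nuclease on a crowded chip makes me ask what actually leaves the surface during the wash. With a cleavable ligand, adjacent subunits can build an active site, cut the ring and let the fragments go. The fitted off-rate then becomes roughly koff + f × kcat, with f being the share of bound ligand in active oligomers, and the affinity comes out too weak.

Here, though, she injected the fluorinated compound, and the chromatogram shows that the enzyme leaves it alone. The cleavage term is effectively zero, so the decay reflects intact ligand coming off. She also wants the affinity of this very compound, so I need not establish how well it mimics natural cA4. There is no reason to spend chips on a density series to remove turnover.

I will process the runs normally by subtracting the reference channel and blanks, fitting a 1:1 model, and checking residuals, Rmax and mass transport. If those look sound, she gets koff/kon from both runs, labelled as the KD for 2′-fluoro cA4.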